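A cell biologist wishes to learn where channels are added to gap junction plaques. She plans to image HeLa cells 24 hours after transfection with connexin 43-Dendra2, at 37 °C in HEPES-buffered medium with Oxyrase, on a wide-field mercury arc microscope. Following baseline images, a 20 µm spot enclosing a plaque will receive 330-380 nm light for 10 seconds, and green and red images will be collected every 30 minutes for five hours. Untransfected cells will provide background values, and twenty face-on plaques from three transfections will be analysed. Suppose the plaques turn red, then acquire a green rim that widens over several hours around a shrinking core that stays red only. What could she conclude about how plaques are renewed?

Photoconversion marks the connexin present in the illuminated spot as red, while protein outside it remains green. The position of later green signal therefore shows where unconverted channels join the plaque, provided that the colours remain faithful labels.

One concern is that red Dendra2 might revert to green and imitate new arrivals. Conversion, however, cleaves the peptide backbone beside the chromophore and extends its conjugation, a covalent change that is effectively irreversible. Reversion would also produce green wherever there was red, including the core. A core that stays red only argues against both reversion and any substantial recovery of temporarily dark green molecules within the plaque.

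Bleaching could make the red area seem smaller, but about eleven time points represent a modest exposure, and wide-field bleaching would dim the whole core. It would not readily produce a red boundary that retreats as green takes its place.

Oxyrase lowers oxygen, which newly made Dendra2 needs to mature, so some protein synthesised during imaging could remain dark. After 24 hours of expression, however, there should be an ample pool of mature green connexin outside the spot, and the rim itself shows that fluorescent protein is arriving. This could affect estimates of the delivery rate, but not the location of addition. Green should be read as new to the plaque, without necessarily being newly synthesised.

She could conclude that plaques are renewed over hours by addition of channels at their outer edges, while older channels occupy the centre and are lost from that older central region, with little mixing between the two populations. The images would not establish whether channels reach the edge by lateral diffusion or by nearby vesicle delivery, nor the route by which old channels are removed.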